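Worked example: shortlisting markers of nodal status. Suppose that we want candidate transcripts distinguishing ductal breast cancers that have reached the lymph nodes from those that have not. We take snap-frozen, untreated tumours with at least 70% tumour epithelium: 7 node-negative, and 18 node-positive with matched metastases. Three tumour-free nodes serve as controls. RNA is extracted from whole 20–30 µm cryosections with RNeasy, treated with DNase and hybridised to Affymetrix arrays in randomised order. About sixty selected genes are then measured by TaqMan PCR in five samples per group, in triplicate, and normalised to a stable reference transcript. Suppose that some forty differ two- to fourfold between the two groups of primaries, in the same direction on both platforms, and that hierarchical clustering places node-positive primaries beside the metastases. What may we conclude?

Whole sections do contain stromal and immune RNA, so composition deserves a look. With at least 70% tumour epithelium, dilution alone can shift a cancer-cell transcript by only roughly 1.4-fold, assuming similar RNA yields per cell. A stroma-specific or lymphocyte-specific transcript could shift twofold or more, but that requires a consistent difference between the groups. It may explain some hits, yet is unlikely to explain all forty, and a reproducible stromal difference would still be a useful marker. Lymph-node tissue cannot contaminate the comparison between primaries, and your tumour-free nodes help flag lymphoid genes.

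The clustering deserves less weight. Metastases share a patient and a clone with their primaries, so they should resemble each other regardless of any metastatic programme. Clustering on the selected genes would also partly restate the selection.

You may conclude that you have a reasonable shortlist of about forty transcripts associated with nodal status in these tumours, with TaqMan supporting the array measurements. That meets the stated aim. It does not yet show that they predict or cause spread, or that cancer cells make them. Take them into an independent series matched for grade and receptor status, and localise the best by in situ hybridisation.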